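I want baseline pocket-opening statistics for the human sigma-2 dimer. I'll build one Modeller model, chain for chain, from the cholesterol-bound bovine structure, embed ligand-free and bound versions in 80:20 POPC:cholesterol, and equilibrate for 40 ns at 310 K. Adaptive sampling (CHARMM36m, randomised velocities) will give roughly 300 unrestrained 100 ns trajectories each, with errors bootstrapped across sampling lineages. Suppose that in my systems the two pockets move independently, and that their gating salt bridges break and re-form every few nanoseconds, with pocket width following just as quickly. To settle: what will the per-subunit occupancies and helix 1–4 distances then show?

The two subunits should show the same open and closed occupancies, and overlapping helix 1–4 distance distributions, within the bootstrap errors. That holds within each system, although the ligand-free and bound systems may differ from each other.

The chains have the same sequence and see the same membrane, so their equilibrium statistics must match. Could my single model leave a lasting asymmetry by starting the gating salt bridges in different states? That would require the bridges to remember their starting state for a good part of a trajectory. Here they exchange every few nanoseconds, and pocket width keeps up. Equilibration alone covers roughly ten exchanges, each trajectory adds tens more, and each system totals about 30 µs. The starting states will be long forgotten.

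Individual frames will often have one pocket open and the other closed, as independent motion predicts. If each is open a fraction p of the time, both will be open for p² and exactly one for 2p(1 − p). I can pool the subunits for each system's baseline.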